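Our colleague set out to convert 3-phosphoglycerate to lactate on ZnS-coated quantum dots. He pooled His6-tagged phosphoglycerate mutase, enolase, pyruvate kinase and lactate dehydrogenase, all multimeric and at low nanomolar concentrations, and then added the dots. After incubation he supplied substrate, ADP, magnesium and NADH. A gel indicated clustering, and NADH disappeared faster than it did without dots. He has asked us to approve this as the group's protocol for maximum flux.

The preparation works, but pooling the enzymes may have cost him flux. Tagged multimers link dots quickly and tightly, so the sequence in which they arrive probably determines their neighbors. Following the pathway generally does better than pooling, and running it backward does worse. That structural explanation has not been confirmed, and outcomes in other groups are mixed. He should make the following comparison before we approve anything.

1. Place buffer and all the dots in a tube. Add the mutase, mix gently, and wait 10 minutes. Do likewise for enolase, then pyruvate kinase, then lactate dehydrogenase. This is the main change.

2. In another tube of buffer, add a quarter of the dots, the mutase, another quarter, enolase, and so on, with 10 minutes between additions. The fresh surface may incorporate more enzyme and lift flux again.

3. Make his pooled preparation and a particle-free control with identical enzyme concentrations. Set up all four conditions in triplicate.

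4. Apply one common final incubation, add substrate and cofactors, and read without shaking. Keep the condition with the fastest early NADH consumption.

5. Titrate dots with the enzymes held constant. More dots build larger clusters and can increase product severalfold.

6. Measure each enzyme's kinetic constants on the dots, because binding can change them, and simulate the cascade to choose enzyme ratios.

7. Check for channeling by extending the linear part of the product curve back to the time axis. Compare that lag with τ = Σ Km,j/(Vj − v0), the expectation without channeling. Here v0 is the mutase rate, and Km,j and Vj are each later enzyme's Michaelis constant and maximum rate, with all Vj above v0. Channeling should give a shorter lag. Enzymes loaded on separate dots and combined just before reading should give lower flux.

If a step with little driving force stalls because its substrate stays far below Km, he should split the pathway there, purify that intermediate, and feed it concentrated to a second set of clusters.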